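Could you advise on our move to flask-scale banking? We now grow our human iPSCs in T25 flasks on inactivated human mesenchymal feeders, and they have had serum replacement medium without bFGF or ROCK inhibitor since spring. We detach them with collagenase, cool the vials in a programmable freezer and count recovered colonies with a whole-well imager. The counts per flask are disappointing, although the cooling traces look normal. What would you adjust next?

Change the harvest first. With your feeders and medium, preserving clumps can sacrifice colonies. Take one flask to single cells with Accutase, strain the suspension, and freeze it beside a matched collagenase flask using the same DMSO program. Recover both in triplicate on fresh mesenchymal feeders, always without bFGF, which holds back single cells there. Image undifferentiated, alkaline phosphatase-positive colonies around day 12 and divide mean counts by the flask fraction seeded. I expect single cells to win, but data are scarce, so confirm yield, markers and karyotype before scaling up.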